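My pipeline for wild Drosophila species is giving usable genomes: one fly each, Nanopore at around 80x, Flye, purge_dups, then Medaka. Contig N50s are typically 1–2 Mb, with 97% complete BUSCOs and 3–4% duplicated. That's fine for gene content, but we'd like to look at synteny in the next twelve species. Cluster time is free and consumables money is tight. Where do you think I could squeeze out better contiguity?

Your cheapest gain is probably changing assembler. If the reads are R10.4.1, try a recent hifiasm with --ont, which separates the heterozygous haplotypes that tend to break Flye contigs in wild flies. Give it super-accuracy FASTQ files, purge only if duplication remains high, and skip Medaka unless it measurably helps. For R9 reads, try NextDenovo. Test on two or three existing datasets first, comparing all reads against the longest 50 to 60x.

Also try reassembling without the haplotigs' reads, since purging alone cannot repair allelic breaks. Align reads to the unpurged assembly, discard those assigned to purge_dups haplotigs and rerun Flye. Repeat until none are flagged, resetting cutoffs because filtered regions drop to about 40x. Polish the round that best balances N50 and duplication, not necessarily the last. This is unproven in flies, so check that it beats your current draft without losing BUSCOs.

The next limit is read length. If read N50 is below about 10 kb, or contigs mostly end in transposons, changing software will help less. Use fresh or flash-frozen flies, gentle pestle homogenisation and wide-bore tips, with no vortexing or columns. Avoid amplification where yield allows, and be cautious with size selection, since one fly leaves little DNA to spare. Females give full X coverage and avoid the repetitive Y. For species that will breed, a few generations of sibling mating also help.

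For synteny, your present contigs already capture local gene order, and you can assign most to Muller elements using their BUSCO genes. Avoid scaffolding against a relative for this analysis, because it imposes that species' gene order and hides inversions. If you need whole arms, save Hi-C for a few key species, and check that apparent breakpoints lie within contigs and have spanning reads.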